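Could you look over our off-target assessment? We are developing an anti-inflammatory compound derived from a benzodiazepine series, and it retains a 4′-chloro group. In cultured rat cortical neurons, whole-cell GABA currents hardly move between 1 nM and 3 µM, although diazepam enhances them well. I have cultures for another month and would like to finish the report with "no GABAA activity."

Rerun the whole concentration range in 3 µM flumazenil and look for currents below the GABA-plus-flumazenil baseline. Your candidate could be enhancing currents at the benzodiazepine site while suppressing them elsewhere, and its 4′ halogen strengthens that suspicion. A flat curve could hide inhibition of around a third. Diazepam competition alone would not settle this, because inhibition elsewhere resembles antagonism.

Work near GABA EC10, pre-apply the candidate and flumazenil, and verify that flumazenil eliminates the diazepam effect. Interleave curves without flumazenil, changing coverslips if washout is poor. Use at least four independent cultures.

Normalize each response to its own baseline, either GABA or GABA plus flumazenil, then divide by the corresponding time-matched vehicle ratio to remove rundown. Accept inhibition if it deepens with concentration and the plateau's confidence interval excludes 1.

If it appears, write "no net modulation alone; inhibition unmasked by flumazenil, consistent with opposing actions." If both curves stay level, write "no detectable modulation under these conditions."

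Support for masking comes from one receptor subtype, so your neurons may differ, and its significance in people is unknown.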